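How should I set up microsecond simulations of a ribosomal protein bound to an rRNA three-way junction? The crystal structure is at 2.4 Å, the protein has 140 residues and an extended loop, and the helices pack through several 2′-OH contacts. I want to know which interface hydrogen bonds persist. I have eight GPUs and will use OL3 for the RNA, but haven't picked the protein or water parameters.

Best answer: Every contact you want to measure involves groups that could bind water instead. If a model makes that alternative slightly too attractive, contacts may disappear for reasons unrelated to biology. Your loop, junction and interface all depend on such contacts, so you could end up calling a durable bond transient.

Which waters cause trouble has to be learned by testing. Polarizable O3P is tempting for a charged interface, but with ff19SB/OL3 it can disorder the protein within hundreds of nanoseconds, beginning at loops and termini. An imbalance of attractions is the probable, untested explanation. OPC is no guarantee either: it can disrupt intricate RNA folds, often after 500 ns, and on thinner evidence, interfaces too.

Build two fixed-charge systems, ff14SB/OL3 in SPC/E and ff19SB/OL3 in OPC, with matching ion parameters, 0.15 M salt and at least 10 Å padding. The first may be safer for your 2′-OH contacts. Release restraints in stages, and run about four 500 ns replicas of each before extending. Plot interface and junction contacts right to the last frame, and view any unusually mobile region before accepting its bond lifetimes.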